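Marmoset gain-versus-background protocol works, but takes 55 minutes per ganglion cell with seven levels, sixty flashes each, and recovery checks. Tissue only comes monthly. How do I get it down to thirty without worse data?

I'd use five levels and about forty flashes each. That is 200 flashes instead of 420, which should approach thirty minutes if flashes take most of the time. Test it before the next tissue arrives by subsampling your existing cells and comparing the fitted half-desensitizing backgrounds and their uncertainty.

1. Keep darkness, two levels around the bend and two on the falling limb, and leave maximum gain free in the fit. If the curve's detailed shape matters, keep all seven with about thirty flashes each.
2. Put repeats where the noise is. Going from sixty to forty raises each point's standard error by about 22%, but matters little for the population if differences between cells dominate. Keep extra trials in whichever condition normalizes everything.
3. Scale flash strength with background, staying within the linear range, so that small responses don't need extra averaging.
4. Shorten the flash interval if you can. Dim responses usually finish within half a second, so one flash per second is often enough. If you now wait five, this alone saves 28 minutes without dropping any trials.
5. Collect all dark responses first, then run backgrounds in ascending order, letting gain settle after each step (usually seconds at dim levels).
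6. Replace any dark recovery checks with brief blocks near 0.05 R*/rod/s, right after darkness and periodically thereafter. In macaque On parasol cells, dark gain depends on light history, so it tracks drift poorly. Confirm that this reference gives linear, repeatable responses in marmoset.

On the first new cell, compare the old and new intervals in the initial darkness and on the reference to confirm that gain matches.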